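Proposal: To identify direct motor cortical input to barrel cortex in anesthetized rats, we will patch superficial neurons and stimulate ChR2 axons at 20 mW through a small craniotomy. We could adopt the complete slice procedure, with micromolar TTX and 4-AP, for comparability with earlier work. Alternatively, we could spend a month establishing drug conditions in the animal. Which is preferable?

Review: The first option assumes that identical solutions make an identical test. When the tissue changes, a blocker may reach less of it and a compensating additive may become redundant. Here unblocked deep neurons could pass on excitation that you would report as direct, with a convulsant encouraging them.

Take the month, and start from what holds in living mouse motor cortex: at this power, 1 mM topical TTX alone eliminates indirect EPSPs and spares direct ones. Since we don't know why slices differ, rats need checking. Confirm loss of current-evoked spikes, then see whether a known direct input persists. If it fails, examine illumination and expression before trying 4-AP. Collect pre-drug latencies from about 15 cells too, because a clean boundary, possibly near 5 ms, would let you omit drugs thereafter.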